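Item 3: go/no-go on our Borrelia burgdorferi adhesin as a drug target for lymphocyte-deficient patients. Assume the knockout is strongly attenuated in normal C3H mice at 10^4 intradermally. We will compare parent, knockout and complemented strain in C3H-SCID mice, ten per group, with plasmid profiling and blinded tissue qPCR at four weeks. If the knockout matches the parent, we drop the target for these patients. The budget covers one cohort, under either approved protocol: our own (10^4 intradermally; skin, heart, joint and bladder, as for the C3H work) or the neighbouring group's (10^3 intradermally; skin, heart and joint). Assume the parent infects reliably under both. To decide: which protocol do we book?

Our own protocol has obvious attractions, since it matches the C3H dose and includes bladder. But this single cohort can end the programme for these patients, so what matters most is whether a match between knockout and parent would justify that.

Picture that match at 10^4. The adhesin might be dispensable without lymphocytes. Alternatively, it might still help considerably with colonization, while the inoculum supplies enough survivors to get through anyway. With no antibody response to restrain them, those survivors could reach the parent's plateau by four weeks. Does strong attenuation at 10^4 in normal mice exclude this? It does not, because a partial colonization defect and adaptive clearance could together produce that attenuation. Removing clearance might then conceal the defect that remains.

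A match at 10^3 would be harder to explain that way. Catch-up growth is still possible, but there are tenfold fewer organisms to overcome a bottleneck, and the smaller challenge is probably closer to what a tick delivers.

Now picture attenuation at 10^3. Could the dose simply be too low to infect? The parent is assumed to infect reliably, which removes the main objection. Plasmid loss or a secondary mutation would be exposed by profiling and complementation, and blinding protects the qPCR comparison. The result would show that the adhesin matters without lymphocytes. It would not prove that a drug could clear established infection, but neither protocol tests that.

What do we give up by switching? We lose the matched-dose comparison with normal mice, which would help explain how much of the original phenotype depends on adaptive immunity. The go/no-go, however, rests on comparing three strains within SCID mice. We also risk missing a bladder-specific defect, but that alone would be a weak basis for a drug, and skin, heart and joint cover the inoculation tissue and major sites of disease.

Those losses are smaller than the risk of discarding a useful target because the inoculum overwhelmed its contribution. Book the neighbouring group's protocol at 10^3.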